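Even with repeated top-ups of carbon-13 formate, non-growing yeast that have no other energy source can hold less label in their free metabolites at three days than at one. They probably starve, allowing old, unlabelled carbon to dilute the pools. The patient experimenter thus underestimates how much they assimilated.

Zebrafish larvae regrow sensory hair cells after a day in gentamicin, yet a DNA replication label added after washout may mark no extra cells. The precursors probably replicated during exposure. In both cases, the observation comes after the informative period, and a real response looks weak or absent.

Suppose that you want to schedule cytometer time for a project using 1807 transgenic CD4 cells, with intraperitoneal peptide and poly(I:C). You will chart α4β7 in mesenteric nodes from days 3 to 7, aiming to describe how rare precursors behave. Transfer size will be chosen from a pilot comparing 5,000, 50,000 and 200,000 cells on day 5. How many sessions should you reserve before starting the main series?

One session would judge a changing response after its opening phase, when initial differences may have worn off. Like the late yeast harvest or the delayed label, it could report too little, and you might accept a dose that distorts the start of your curve.

We suspect this because of OT-II cells immunized with ovalbumin and poly(I:C). Transferring 50,000–200,000 rather than 5,000 inflates their day 3 α4β7+ fraction, although competition ought seemingly to depress it. The bias has gone by day 5, with no detectable effect on CXCR5+ frequency or relative egress. Its cause is unknown, so your receptor needs checking.

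Reserve two pilot sessions, on days 3 and 5, with nodes from all three doses at each. Unlike the zebrafish label, your measurement should be duplicated instead of simply moved, since you need to see whether the groups converge. Compare each dose with 5,000 cells, then book the main series using the smallest that yields enough events.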